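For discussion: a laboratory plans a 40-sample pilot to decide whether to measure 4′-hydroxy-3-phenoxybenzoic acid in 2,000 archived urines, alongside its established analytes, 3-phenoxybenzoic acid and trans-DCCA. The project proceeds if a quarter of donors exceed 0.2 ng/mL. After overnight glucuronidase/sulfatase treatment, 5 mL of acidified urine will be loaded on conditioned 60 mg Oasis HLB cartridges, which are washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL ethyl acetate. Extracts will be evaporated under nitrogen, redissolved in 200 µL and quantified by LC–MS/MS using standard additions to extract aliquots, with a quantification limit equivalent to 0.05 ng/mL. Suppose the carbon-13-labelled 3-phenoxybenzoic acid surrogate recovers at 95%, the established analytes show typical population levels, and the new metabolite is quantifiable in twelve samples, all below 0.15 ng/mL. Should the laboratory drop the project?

We need ten of forty donors above 0.2 ng/mL and have none, so let's ask whether anything could make the readings substantially too low. Sensitivity is adequate, with a limit fourfold below the threshold. Standard additions deal with ion suppression. Typical levels of the established analytes argue against an unusually unexposed group or a general failure of storage or hydrolysis, and the enzyme treatment covers both glucuronides and sulfates. Sampling luck won't do either, since zero in forty would be extremely unlikely if a quarter truly qualified.

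That leaves losses specific to the new metabolite. The 95% recovery looks reassuring, but it belongs to 3-phenoxybenzoic acid. Our compound carries an extra phenolic hydroxyl, which changes its interactions with sorbent and solvent. It should be retained from acidified urine and survive that weak wash, but 2 mL of ethyl acetate may not release it fully from dried HLB, where it can hydrogen bond to the polymer. Because we add the standards to finished extracts, they cannot reveal anything left on the cartridge. Nothing in the pilot measures this compound's recovery.

Could that change our decision? At 75% recovery or better, readings below 0.15 stay below 0.2. At about 25% or worse, all twelve quantifiable samples would reach the threshold, giving us 30% of donors. In between, it depends on the individual values. We have no grounds to say recovery is that poor, but we can be confident that the decision rests on it, and it is cheap to measure.

So we should not drop the project yet. We spike several urines with the metabolite itself at about 0.2 ng/mL before extraction and compare them with matching aliquots spiked afterwards, subtracting the native signal. If the tenth-highest pilot result remains clearly below 0.2 after correction for that recovery, we drop it. Otherwise, we fix the extraction, starting with methanol elution, and repeat the pilot.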